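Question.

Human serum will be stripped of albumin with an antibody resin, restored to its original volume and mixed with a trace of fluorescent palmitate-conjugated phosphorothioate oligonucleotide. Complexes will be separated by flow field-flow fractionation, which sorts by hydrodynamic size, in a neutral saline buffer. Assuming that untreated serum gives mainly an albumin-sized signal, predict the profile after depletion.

Model answer. The starting signal is characterised only by its dimensions, in a mixture of many proteins. Whatever shares those dimensions is merged with it, so the number of contributors is easily underestimated. Antibody fragments purified from bovine plasma illustrate this, since similarly sized light chains hide within the product's peak.

Here albumin could conceal another carrier. Predicting wholesale transfer to lipoproteins might then overstate carrier size severalfold, and a surviving peak might be blamed on a faulty resin.

I suspect that much of the signal will stay albumin-sized. It does in albumin-knockout mouse plasma, though evidence is scant, plausibly because histidine-rich glycoprotein binds the oligonucleotide itself very tightly. Depleted human serum lacks the knockout's compensatory rise in other proteins, so it needs its own test.

Assay the remaining albumin, histidine-rich glycoprotein, transferrin and lipoproteins, and rank them by concentration divided by Kd. Then remove the top candidate and restore it. A true carrier should take the signal away and bring it back.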